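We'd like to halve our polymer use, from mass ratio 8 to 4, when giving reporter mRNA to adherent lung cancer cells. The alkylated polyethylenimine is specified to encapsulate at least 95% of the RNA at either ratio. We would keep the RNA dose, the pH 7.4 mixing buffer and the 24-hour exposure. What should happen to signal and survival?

The natural worry is that RNA will be left unpackaged, but your specification covers both ratios. What you are removing, however, is an apparent surplus, and material beyond that needed for binding may be what holds a suspension apart. Without it, particles can coalesce and probably settle, so that cells get more although you added less.

If halving takes you across that boundary, signal will rise, perhaps severalfold, while survival falls. It would be easy to celebrate a cheaper, stronger formulation and attribute the missing cells to something else.

This reversal is a real possibility with hydrophobically modified polycations, whose low ratios can aggregate in spite of near-complete encapsulation and a surface potential above +40 mV. The boundary depends on the polymer, so get diameters at 4 and 8, after your usual complexation time, before forecasting survival. If 4 gives micron-sized particles, keep its composition and lower the mixing pH to about 5.4, which protonates more amines. Include buffer-only and polymer-only wells. Smaller particles and healthier cells would support aggregation, though pH can change more than size. In that case, stay at 8.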